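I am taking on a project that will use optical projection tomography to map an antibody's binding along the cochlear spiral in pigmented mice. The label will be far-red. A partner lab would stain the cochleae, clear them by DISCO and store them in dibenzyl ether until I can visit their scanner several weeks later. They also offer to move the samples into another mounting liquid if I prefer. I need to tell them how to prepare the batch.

A quick reconstruction could show a bright band along the stria vascularis, and I would wrongly map it as antibody target. Almost all cochleae of this kind gain nonspecific far-red and near-infrared fluorescence there after more than one to two weeks in dibenzyl ether, sometimes outshining the stain. Tomography will pick that up too.

They should either finish DISCO within a week of my visit or clear directly in ethyl cinnamate, where signal and background can last unchanged for up to several weeks. That means hour-long baths of 20, 40, 60, 80 and 100% ethanol at room temperature, fresh 100% overnight, then at least a night in ethyl cinnamate.

Transferring them after DISCO is less certain, since the solvent is the chief suspect but earlier steps may contribute. They could scan transferred no-primary controls on day one and after the full wait, at identical settings. If the stria stays dim, transfer is usable for that interval. If it brightens, that route is out.

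For this batch, I will request ethyl cinnamate from the start.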